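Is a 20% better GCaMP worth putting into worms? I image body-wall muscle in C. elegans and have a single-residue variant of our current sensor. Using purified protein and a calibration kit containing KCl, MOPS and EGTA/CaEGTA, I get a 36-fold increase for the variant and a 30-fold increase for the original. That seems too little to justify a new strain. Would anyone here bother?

Calling it 20% better could badly misstate the difference in a worm. Your kit has no magnesium, whereas cytosol holds roughly 0.5–1 mM free Mg²⁺. Magnesium binds the sensor's calmodulin and can lift its calcium-free signal severalfold without moving the maximum. Using the same kit for both proteins does not cancel the error, because one residue can change how far that baseline rises.

Run both proteins again at equal concentration and cytosolic pH. Read the calcium-free and saturated states, each with and without 1 mM free Mg²⁺, using a chelator calculator to set the additions. Compare R = Fsaturated/Fcalcium-free in the magnesium buffers. If a protein's baseline triples, its R falls to a third, which would swamp your 20%. See whether the order survives from 0.5 to 2 mM, and check that the winner is bright enough when saturated.

The gap could grow or shrink. This behavior is documented for only a handful of GCaMPs, and gains vary with cell type, so let a side-by-side test in muscle make the final call.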